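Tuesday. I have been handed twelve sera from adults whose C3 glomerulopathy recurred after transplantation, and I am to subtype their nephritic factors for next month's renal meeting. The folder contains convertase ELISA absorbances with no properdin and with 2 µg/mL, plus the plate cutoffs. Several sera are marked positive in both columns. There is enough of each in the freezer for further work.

The natural first move is to call the double positives independent. But that only tells me they bind. An antibody that stabilizes in serum only after properdin is blocked could lose half its signal and still clear our cutoff. Nor can I trust a drop alone, since independent antibodies drop too.

So I need function first. I'll mix each serum half and half with normal serum and run two-step rabbit erythrocyte assays, blocking C5 during assembly. One arm gets Salp20 at 6.25 µg/mL of undiluted serum to block properdin. Controls should reach background around 30 and 40 minutes untreated, or 50 and 60 treated. There I'll divide mean lysis by the matching normal pool's and apply each arm's healthy mean plus three standard deviations.

If both arms are positive, I'll write independent. Treated alone means inhibited, and untreated alone means dependent. I'll confirm with purified immunoglobulin, then titrate properdin in the ELISA beside typed references for support.

At the meeting, I should say that the inhibited type's clinical meaning is unknown.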